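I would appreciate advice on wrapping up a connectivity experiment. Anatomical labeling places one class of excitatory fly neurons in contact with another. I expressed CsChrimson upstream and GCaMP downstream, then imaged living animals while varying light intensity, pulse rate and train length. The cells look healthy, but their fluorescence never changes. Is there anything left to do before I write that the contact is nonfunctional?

Yes, test it with inhibition blocked. An intact brain can hold a connected cell silent through all those light settings. Add 150 µM picrotoxin and 50 µM CGP54626 to the bath, wait 15 minutes, and stimulate again while recording dendrites at the contact. Try raising picrotoxin to 300 µM as well. These drugs make even unconnected neurons active, so treat driverless controls identically and count only signals timed to the light. A response missing from controls supports a suppressed pathway, though not necessarily a direct one. Report both conditions, and call persistent silence inconclusive.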